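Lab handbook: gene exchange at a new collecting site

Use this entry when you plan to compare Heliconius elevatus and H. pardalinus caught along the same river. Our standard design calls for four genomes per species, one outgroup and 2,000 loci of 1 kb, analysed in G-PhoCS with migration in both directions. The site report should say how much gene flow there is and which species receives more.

1. Submit three jobs with identical inputs and different seeds. Above about one migrant per generation, jobs on these species disagree over both the strength and the direction of exchange, which no single posterior reveals.

2. Work out Nm = M × θ / 4 for each job and direction, taking θ from the receiving species. The threshold concerns migrant numbers, so raw rates cannot be judged against it.

3. Compare the results before combining anything, because averages hide conflicts. Matching estimates below about 1 can go straight into the report with credible intervals.

4. Before assigning a direction at higher values, analyse simulated one-way and symmetric histories under the site's design and settings. Both must be recovered correctly, because repeatability alone does not prove accuracy.

5. If the site database requires one value, enter the largest Nm as "maximum across runs", so nobody mistakes it for a best estimate.

6. When Nm exceeds about 1 without both agreement and simulation support, enter "high gene flow, exact amount and direction unresolved" in the report.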